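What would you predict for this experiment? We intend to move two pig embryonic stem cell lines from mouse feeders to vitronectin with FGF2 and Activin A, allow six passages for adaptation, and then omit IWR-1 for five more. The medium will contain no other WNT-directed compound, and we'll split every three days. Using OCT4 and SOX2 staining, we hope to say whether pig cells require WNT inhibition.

Transfer shock would be many people's first concern, but six passages give it time to subside. I would focus on asking a species-wide question after removing the cells' neighbours. A factor that modifies another signal may do nothing visible once that signal is gone. In bacteria built to glow when they make muconate, quinate seems inactive until the precursor benzoate is also supplied, whereupon it amplifies the response.

IWR-1 likewise needs WNT activity to act on, and feeders are its probable source. Your markers may therefore persist, leading you to understate the requirement.

That is only a suspicion for pigs. Cattle cells need IWR-1 on feeders but can keep both markers without it on vitronectin unless WNT is deliberately activated, and even that finding isn't universal among laboratories. Check by crossing withdrawal with the activator CHIR99021, starting at 3 µM against 2.5 µM IWR-1, over your five passages. Include withdrawal on feeders. If the activator causes marker loss that IWR-1 prevents, the cells remain WNT-sensitive. If markers fade with neither compound, retain IWR-1 and look for leftover feeders or the cells' own WNT.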